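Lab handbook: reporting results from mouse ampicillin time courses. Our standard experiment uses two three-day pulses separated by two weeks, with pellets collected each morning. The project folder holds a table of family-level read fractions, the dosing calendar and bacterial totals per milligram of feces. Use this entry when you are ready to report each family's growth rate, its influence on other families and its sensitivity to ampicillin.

1. Scale the totals to average 1 and find their variance, because log-ratio Lotka-Volterra fitting assumes constant load.
2. At roughly 1 or more, withhold fraction-based growth rates. They may bear no relation to absolute estimates, despite load multiplying only the interaction term.
3. Favor ampicillin effects, which transfer best between fits, followed by interactions, which transfer fairly well.
4. Verify locally, since this rule has had little testing. Run ridge fits with and without totals, subtract the reference family's coefficients from the absolute version, and correlate each parameter class.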